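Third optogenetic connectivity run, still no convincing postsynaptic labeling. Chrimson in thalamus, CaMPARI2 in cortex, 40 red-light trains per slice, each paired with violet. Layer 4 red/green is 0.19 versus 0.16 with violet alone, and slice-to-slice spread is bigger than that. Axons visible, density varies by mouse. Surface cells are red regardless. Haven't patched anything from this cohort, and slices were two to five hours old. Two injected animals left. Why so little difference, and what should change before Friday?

My best bet is that the input isn't making enough layer 4 cells spike, while violet raises your control. CaMPARI2 reports spiking much better than small synaptic potentials. Patch before running another conversion series.

1. Thalamic drive may be weak, given the variable expression and slice age. Check the injection site, choose slices with dense axons and use them within about three hours. Start with ten 2 to 5 ms pulses at 10 Hz and 5 to 10 mW/mm², leaving 15 to 20 seconds between trains because these synapses depress.
2. Violet may be stimulating the control, since Chrimson also responds at 405 nm. Lower its intensity and deliver it for about a second after each train.
3. Damaged cells may be burying the difference. The red surface cells are probably loaded with calcium from cutting, so exclude the top 40 to 50 µm and compare single cells at matched depths.
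4. Violet may be arriving too early. CaMPARI2 can convert best about 500 to 750 ms after a brief stimulus, so light that ends with a short train may label weakly. That lag may not hold in every preparation, so once cells spike, compare violet starting immediately and 500 ms after the train at the same dose.

Today, reanalyze your stacks by cell and depth, comparing axon-rich with neighboring axon-poor regions within each slice. Look for a responding minority that the mean would hide.

With the first animal, record five or so layer 4 cells in the densest axon field, cell-attached and then whole-cell, testing red and violet separately. No synaptic current points to expression, light delivery or slice health. Small responses without spikes call for more drive or excitability, such as ACSF with 4 to 5 mM potassium and 0.5 to 1 mM magnesium in all groups. Spikes to violet mean your control is stimulated. Also pair violet with electrical stimulation or high potassium in one slice. If deep cells stay green, fix the violet delivery first.

Use the second animal only once red light evokes spikes and the positive control converts, with adjacent slices as paired controls. If responses stay subthreshold, spend it on recording light-evoked currents in 1 µM TTX and 100 µM 4-AP, which tests monosynaptic connectivity directly.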